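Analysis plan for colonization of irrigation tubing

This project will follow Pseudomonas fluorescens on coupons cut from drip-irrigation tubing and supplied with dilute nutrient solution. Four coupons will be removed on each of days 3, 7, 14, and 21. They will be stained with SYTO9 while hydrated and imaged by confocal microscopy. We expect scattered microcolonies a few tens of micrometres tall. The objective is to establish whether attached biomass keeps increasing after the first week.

No biovolume trend will be interpreted until we have viewed the largest microcolonies in orthogonal sections and compared each date's images with independent measurements. Sparse growth can still form clusters whose centres stain poorly, making continued accumulation resemble a plateau. How strongly this affects our organism is uncertain.

Staining will be piloted on 21-day growth and extended until core brightness stabilizes, with sterile tubing as the background control. Each experimental coupon will then be divided. The unimaged portion will undergo about three minutes of sonication in filtered, dechlorinated water, followed by scraping and rinsing. The pooled liquid will be assayed for total cells, intact cells, and intracellular ATP, each expressed as concentration × pooled volume ÷ sampled area.

Biovolume per area will equal foreground voxels × voxel volume ÷ imaged area. Hollow clusters will make this a lower bound, reported beside an outline-filled estimate that may include true voids.

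If hollow clusters and flat biovolume accompany rising counts and ATP, we will conclude that accumulation continued. Maximum height will not substitute for those assays.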